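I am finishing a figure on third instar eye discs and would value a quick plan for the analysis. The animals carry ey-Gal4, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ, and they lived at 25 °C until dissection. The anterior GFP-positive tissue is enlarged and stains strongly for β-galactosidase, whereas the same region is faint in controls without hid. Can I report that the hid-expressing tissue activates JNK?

Yes, you can. Prolonged hid expression hides JNK activity when cells advance through apoptosis and lose the reporter, which is why true ablations need a brief pulse and some hours of recovery. Your genotype includes p35, so the cells stay alive and keep their puc-lacZ signal, and continuous expression has given it time to build. Outline the GFP region, measure its mean β-galactosidase intensity, subtract background, and compare discs with controls imaged at identical settings. Report the increase as JNK reporter activation in undead tissue, with no change to your protocol.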